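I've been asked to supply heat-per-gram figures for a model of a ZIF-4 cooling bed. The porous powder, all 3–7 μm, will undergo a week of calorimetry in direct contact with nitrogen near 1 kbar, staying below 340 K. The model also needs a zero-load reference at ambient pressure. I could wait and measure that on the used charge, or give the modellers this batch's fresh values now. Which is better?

Oversized crystals that fail to switch would be the obvious concern, but these are safely under 10 μm.

What bothers me more is how much of the working medium the sample will see, inside as well as out. Anything that plentiful can turn a slight interaction into a large effect. I remember that phosphate buffer hastens the inactivation of certain copper enzymes that cut polysaccharides, so a normal starting rate conceals a poor final yield.

My fresh values could flatter the bed in a similar way, with nitrogen as the buffer. The details are peculiar to ZIF-4: hours of exposure, far below its published collapse or recrystallisation limits, move the ambient transition from about 140 to 190 K, probably through retained gas. Roughly nine tenths of the entropy change per gram goes too, partly because a dense polymorph forms. The model would promise too much cooling at the wrong temperature.

I'll wait, and treat the used charge as a different material, since pumping is unlikely to undo the conversion. I'll locate its ambient transition, then run quantitative diffraction on either side. Subtracting the dense and untransformed mass fractions from one gives the active fraction. The modellers will get the post-exposure figure per total mass, with the active-mass figure labelled separately.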